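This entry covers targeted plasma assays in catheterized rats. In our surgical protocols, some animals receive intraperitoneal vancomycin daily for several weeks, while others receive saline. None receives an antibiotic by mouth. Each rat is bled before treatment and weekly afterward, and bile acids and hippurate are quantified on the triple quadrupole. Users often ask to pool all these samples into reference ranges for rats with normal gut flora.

1. Build ranges from pretreatment and saline samples only. Repeated vancomycin injections can reduce secondary bile acids and hippurate as oral doses do, although the drug leaves mainly in urine.
2. Compare treated rats' changes from baseline with those of saline rats, because surgery and time also shift metabolites.
3. Do not readmit samples because taurine-conjugated primary bile acids look normal. Their rise suggests gut exposure, but injected vancomycin may not produce it.
4. Measure fecal drug and microbiota before describing treated rats as unaffected, since intestinal exposure after injection remains poorly characterized.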